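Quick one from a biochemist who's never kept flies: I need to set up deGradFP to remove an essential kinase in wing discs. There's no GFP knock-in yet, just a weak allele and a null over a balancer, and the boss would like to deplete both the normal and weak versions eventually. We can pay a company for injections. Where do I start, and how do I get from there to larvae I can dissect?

Start by ordering a CRISPR EGFP knock-in at the kinase locus, since deGradFP needs tagged protein. Allow about six months overall.

1. Choose a terminus shared by all isoforms, and buy design, injection, screening and balancing. Sequence the weak allele so the company can build a tagged version carrying that mutation.
2. Get UAS-NSlmb-vhhGFP4, en-Gal4 and tub-Gal80ts from Bloomington.
3. Sequence the knock-in and check that it is healthy over your null. Test the weak version separately against its untagged counterpart, since the tag alone might leave too little activity for survival.
4. With a fly colleague, plan crosses giving tagged/null larvae carrying all three transgenes. Use balancers visible in larvae, such as TM6B with Tubby.
5. Raise at 18°C, then try 29°C for 24 to 48 hours before dissecting wandering larvae.

Confirm posterior depletion against the anterior half, your internal control, using GFP and ideally a substrate's phosphorylation.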